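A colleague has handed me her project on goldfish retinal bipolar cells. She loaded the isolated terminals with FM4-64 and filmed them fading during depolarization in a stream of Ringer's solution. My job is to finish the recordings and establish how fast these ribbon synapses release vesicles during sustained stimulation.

Fading will undercount fusion if membrane returns inside before the dye comes off, and flowing Ringer's cannot guarantee otherwise. I will add about 1 mM Advasep-7, a β-cyclodextrin scavenger, and keep it flowing from the wash right through depolarization, when new dye is exposed. This approach rests on hippocampal work, and results elsewhere are mixed, so I will test it here. I will compare FM4-64 with and without scavenger, then try the faster-dissociating FM2-10 with scavenger. If FM2-10 still fades sooner, I must improve clearance before quoting any rate.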